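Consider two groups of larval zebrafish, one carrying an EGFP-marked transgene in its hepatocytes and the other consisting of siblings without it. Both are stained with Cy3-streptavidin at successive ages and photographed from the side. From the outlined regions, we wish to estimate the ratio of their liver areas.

Stained area equals fA, where A is true projected area and f is the fraction with detectable biotin. The measured ratio is therefore the true ratio multiplied by f(transgenic) / f(sibling). Identical processing cannot make these fractions cancel, because a transgene such as UHRF1 drives only the first toward zero between days 5 and 7.

EGFP detection does not require biotin. Hence, verify that EGFP and Cy3 areas match while transgenics display both, then divide transgenic EGFP area by sibling Cy3 area. This presumes that EGFP keeps marking the whole liver, which older specimens should confirm anatomically.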